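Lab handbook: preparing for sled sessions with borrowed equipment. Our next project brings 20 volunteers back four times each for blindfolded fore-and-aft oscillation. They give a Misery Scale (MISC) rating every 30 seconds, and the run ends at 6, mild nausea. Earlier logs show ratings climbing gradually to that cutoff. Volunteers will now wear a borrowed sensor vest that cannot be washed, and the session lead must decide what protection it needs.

Waterproof the vest, or end runs before nausea begins.

1. If stopping at 6, plan for about five volunteers to retch or vomit. Over repeated sessions, roughly a quarter may do so within 30 seconds of that rating.
2. Keep covers on when ratings level off, because plateaus can end abruptly.
3. If soiling is unacceptable, stop at 5 or higher, or more cautiously at 4, with changes reported immediately. These cutoffs are untested and guarantee nothing.
4. Log events after motion ends, because truncated records hide them and the estimate rests on thin evidence.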